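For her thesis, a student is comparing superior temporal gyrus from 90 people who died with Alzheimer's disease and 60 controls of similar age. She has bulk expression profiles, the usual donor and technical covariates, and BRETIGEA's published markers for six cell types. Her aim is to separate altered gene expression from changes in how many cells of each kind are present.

**1. Which cell types should she expect to adjust for?**

She should plan on neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Using all six seems thorough, but the oligodendrocyte progenitor (OPC) markers share little signal in elderly cortex. A score still appears, yet it changes with the genes chosen.

**2. How can she see whether a type's markers agree?**

She correlates every pair among its top 100 markers across donors and takes the median Pearson coefficient. She can expect about 0.1 for OPCs and 0.4–0.8 elsewhere, treating these as rough guides. Comparing markers with the score built from them would be circular.

**3. How does she test stability and reach a decision?**

She randomly selects 50 of the top 500 markers per type, or 25 of 250 for OPCs, and estimates abundance. After 100 repetitions, she correlates the estimates between runs. Markers that track a common abundance should order donors similarly whichever subset is drawn. Types failing both tests stay out, and the others join diagnosis and her usual covariates in the regression.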